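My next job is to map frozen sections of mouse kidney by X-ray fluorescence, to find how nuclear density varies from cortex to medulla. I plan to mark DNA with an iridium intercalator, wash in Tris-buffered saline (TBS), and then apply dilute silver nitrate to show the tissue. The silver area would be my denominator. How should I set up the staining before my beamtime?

My denominator assumes that silver means tissue. In paraffin sections of fixed cell pellets, iridium followed by TBS and 10 µM silver nitrate gives flakes containing both metals. Frozen kidney may behave differently, but such deposits could distort both my area and my nuclear count, so I need to check.

If another channel can cover the tissue, I'll simply omit silver. If silver is essential, I'll first stain four adjacent sections: iridium alone, silver alone after TBS, both with TBS between, and both with thorough water washes between. I'll inspect each and overlay the two metal maps, looking for shared flakes. A good kidney outline won't settle it, since silver can stain cells while flakes are present.

Flakes with a single stain would mean that the combination isn't the whole problem. Water washing is the first remedy to try, and I'll rely on it only if flakes form with TBS and disappear with water. I'll use silver for the real maps only under conditions that my controls show to be free of flakes.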